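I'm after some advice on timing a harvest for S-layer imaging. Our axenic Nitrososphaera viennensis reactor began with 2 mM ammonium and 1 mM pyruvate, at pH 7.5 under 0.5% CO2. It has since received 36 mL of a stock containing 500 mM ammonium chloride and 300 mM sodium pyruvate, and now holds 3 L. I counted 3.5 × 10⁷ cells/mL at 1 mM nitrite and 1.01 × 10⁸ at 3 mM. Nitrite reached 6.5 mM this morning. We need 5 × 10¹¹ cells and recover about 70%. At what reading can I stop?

You can stop at about 8 mM nitrite, using a straightforward extrapolation from your counts.

With this organism, the thing to rule out is ammonium being fed ahead of pyruvate. The cells rely on pyruvate to mop up peroxide, and when it is depleted, nitrite can accumulate with no further gain in biomass. The usual provision is at least half a mole per mole of all ammonium supplied. Your stock carries both compounds. It has added 6 mM ammonium and 3.6 mM pyruvate, bringing the totals to about 8 and 4.6 mM. Your culture is therefore adequately supplied, and nitrite is a reasonable guide to its density.

1. Work out the yield. The counts rose by 6.6 × 10⁷ cells/mL over 2 mM nitrite, giving 3.3 × 10⁷ cells/mL per mM. That is normal for this species in batch growth.
2. Find the density you need. Dividing 5 × 10¹¹ cells by 0.70 and by 3,000 mL gives about 2.4 × 10⁸ cells/mL.
3. Convert that to a reading. Starting from your second count, 3 + (2.4 × 10⁸ − 1.01 × 10⁸) ÷ (3.3 × 10⁷) comes to about 7.2 mM. This is the least that will meet your target.
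4. Let the run continue with the same gas and pH. This morning's value corresponds to roughly 2.2 × 10⁸ cells/mL, so you are close, and the ammonium already added is enough to finish.
5. Assay nitrite again this evening and tomorrow morning, and use the slope to book the centrifuge.
6. Harvest the whole vessel as the reading approaches 8 mM. At 7.8 mM, expect around 2.6 × 10⁸ cells/mL, or about 5.4 × 10¹¹ cells after losses.

You can keep the same feed stock and calculation for your next preparation.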